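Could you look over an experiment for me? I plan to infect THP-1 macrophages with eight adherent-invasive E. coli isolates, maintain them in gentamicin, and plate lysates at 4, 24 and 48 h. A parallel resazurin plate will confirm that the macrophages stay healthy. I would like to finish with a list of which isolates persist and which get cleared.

Your gentamicin never comes off, so any bacterium that gets out dies uncounted. Some adherent-invasive E. coli escape alive from dying THP-1 cells while the well's metabolic signal looks normal, and your design would score that as clearance.

Add wells at each time point, concentrating on the steepest decline.

1. Wash twice with PBS, plating the second wash to detect carryover.
2. Incubate for 2 h in 1 mL of antibiotic-free RPMI.
3. Centrifuge the supernatant and plate the recovered bacteria. Lyse the same well with 1% Triton and plate that too.
4. Divide the supernatant count by the sum of both counts.

Growth in the medium could inflate this fraction, so test every isolate. Take supernatant from a spare well at 20 min, gently spin out macrophages, and plate immediately and after 2 h at 37 °C. Optical density is too insensitive. If colonies increase, try a 20 min window and confirm that release remains detectable.

Keep your ranking if release is uniformly low and the monolayers are intact. Leave any high releaser off the cleared list, and report both its counts.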